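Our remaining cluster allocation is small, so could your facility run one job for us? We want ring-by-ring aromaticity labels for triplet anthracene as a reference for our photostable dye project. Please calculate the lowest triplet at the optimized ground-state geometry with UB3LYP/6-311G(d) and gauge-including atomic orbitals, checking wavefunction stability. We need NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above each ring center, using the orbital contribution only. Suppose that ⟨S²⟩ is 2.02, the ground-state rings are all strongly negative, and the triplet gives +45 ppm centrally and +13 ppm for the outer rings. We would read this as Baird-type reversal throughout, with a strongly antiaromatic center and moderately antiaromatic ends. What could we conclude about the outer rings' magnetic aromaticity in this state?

Your reading needs the calculation to describe the right state, the outer probes to reflect currents in those rings, and the method to get the magnetic response right.

A stable solution with ⟨S²⟩ of 2.02 would dispose of serious spin contamination, and your geometry defines the state as the vertical triplet. The central ring could affect the outer probes, but they lie outside its current loop, where a simple loop estimate gives only a few ppm of the opposite sign. That would not explain +13 ppm, although NICS cannot distinguish a local circuit from one around the perimeter.

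The magnetic response is less secure. Negative ground-state values test UB3LYP only on a closed-shell, large-gap system. In the triplet, the paratropic response depends on low-lying excitations and grows as their energies shrink. A single determinant with modest exact exchange can exaggerate it considerably, even when the wavefunction is stable and nearly spin-pure. Neither of your checks tests this.

Such an error matters differently for the two positions. The central +45 ppm could shrink substantially and still indicate antiaromaticity. The outer +13 ppm is a much smaller balance of opposing paratropic and diatropic contributions, so the same overestimate could turn a nonaromatic or weakly aromatic ring into an apparently antiaromatic one. I cannot say that it has, but the label depends on precisely that uncertainty.

You could therefore conclude that UB3LYP predicts paratropic outer rings, with an antiaromatic center likely, but not that reversal occurs throughout. Since you have one job and want reference labels, I would spend it on a CASSCF(14,14) shielding calculation of the triplet, covering the full π space with the same geometry, basis and gauge-including orbitals. Because that omits most dynamic correlation, treat outer values within a few ppm of zero as unresolved.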